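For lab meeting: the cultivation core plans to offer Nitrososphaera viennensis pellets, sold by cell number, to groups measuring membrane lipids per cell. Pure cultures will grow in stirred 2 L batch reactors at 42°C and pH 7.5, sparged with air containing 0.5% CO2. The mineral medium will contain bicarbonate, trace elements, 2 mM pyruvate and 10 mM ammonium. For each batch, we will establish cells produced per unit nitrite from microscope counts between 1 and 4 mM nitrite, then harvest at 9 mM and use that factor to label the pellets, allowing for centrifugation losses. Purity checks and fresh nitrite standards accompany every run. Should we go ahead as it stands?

We are selling a cell number, and any error in it passes straight into our customers' lipid-per-cell values. Nitrite tells us how much ammonia has been oxidised, so we need the yield measured between 1 and 4 mM to hold through another 5 mM, more than half the total.

Some worries fall away quickly. Sparging can strip ammonia, but only a few percent is uncharged at this pH and temperature, and losing it creates no false nitrite. The CO2 feed replenishes carbon. Ammonia oxidation releases about two protons per nitrite, but holding pH at 7.5 handles that. Pyruvate could feed heterotrophs, which our purity checks cover.

Pyruvate's real job, though, is to scavenge hydrogen peroxide, and it is consumed in doing so. We may have plenty at 2 mM, but we haven't shown that protection lasts until harvest. Meanwhile, our reporter is itself a potential stressor: nitrite more than doubles beyond the calibration range, and nitrous acid rises with it. Stressed cells can keep oxidising ammonia for maintenance while dividing less, so a smooth nitrite curve would not reassure us. The reactor walls also offer a surface for attachment, and attached cells would make nitrite without reaching the pellet or appearing in our centrifugation correction.

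We don't know how large these effects are here, but they all push towards overstating cell number. In the limiting case where growth stops at 4 mM, we would label about 2.25 times the cells present, and customers would report less than half the true lipid per cell. Fresh standards and recalibration of every batch would miss this, because we would repeat the same extrapolation each time.

That is too substantial a risk of systematic mislabelling to go ahead unchanged. We should label pellets from a direct microscope count of the resuspended harvest just before aliquoting, and use nitrite only to time the harvest.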